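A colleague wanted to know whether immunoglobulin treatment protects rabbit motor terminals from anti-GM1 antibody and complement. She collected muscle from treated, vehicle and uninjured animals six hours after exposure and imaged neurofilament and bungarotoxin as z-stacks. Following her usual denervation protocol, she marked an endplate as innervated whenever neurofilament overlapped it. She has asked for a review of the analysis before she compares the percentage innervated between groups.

Images like these arise when complement punctures the terminal membrane, calcium enters and the cytoskeleton begins to break down. Within six hours the pieces may not have gone anywhere, and they can still bind the staining antibody. Her overlap rule would call an endplate covered in debris innervated, flattering the vehicle group and possibly hiding all of the protection.

She can reuse her stacks. Evidence for this pattern is slim and comes from mice, so she should first compare injured and uninjured rabbit tissue, see whether the stain breaks up or vanishes, and save reference images. With files coded, she should then pick at least 100 endplates per rabbit in the bungarotoxin channel. Each terminal is normal if its branches are continuous, fragmented if they are in pieces, and absent if nothing exceeds background. Doubtful gaps need following through the planes.

Her main outcome should be normal terminals as a percentage of all three classes, with one value per rabbit. Fragmented terminals deserve their own column and must never join the normal count.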